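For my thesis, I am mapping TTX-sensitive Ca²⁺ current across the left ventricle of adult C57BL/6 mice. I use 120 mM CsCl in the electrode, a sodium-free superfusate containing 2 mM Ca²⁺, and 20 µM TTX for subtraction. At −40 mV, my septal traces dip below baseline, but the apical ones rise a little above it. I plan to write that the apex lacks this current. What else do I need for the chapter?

Such traces result from two opposing flows through Na⁺ channels: Ca²⁺ moves in while your electrode's Cs⁺ moves out. Both are TTX-sensitive, so both survive subtraction, and in apical cells Cs⁺ can dominate. You cannot yet claim absence, and your septal values are underestimates too.

Record both regions again, replacing CsCl with 150 mM N-methyl-D-glucamine, which cannot cross the pore. Include 4 mM Mg-ATP and 5 mM EGTA, titrate to pH 7.3 with HCl, and admit no Cs⁺, K⁺ or Na⁺. After thorough dialysis, repeat the subtraction and build your map from those capacitance-normalized current–voltage curves.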